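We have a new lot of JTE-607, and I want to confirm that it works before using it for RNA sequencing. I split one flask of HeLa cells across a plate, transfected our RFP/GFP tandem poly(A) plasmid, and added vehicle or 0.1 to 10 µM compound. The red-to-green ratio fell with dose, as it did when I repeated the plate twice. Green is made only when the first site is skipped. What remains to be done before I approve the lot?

A quick verdict that these plates are unreliable because they used transient transfection would be wrong, and would cost you weeks. That objection applies to comparisons between cell lines, where unintegrated reporters can shrink real differences in site choice or drug response and piggyBac pools are the better tool. Your treated and vehicle wells came from one HeLa flask. A transfected plasmid detects inhibition within a line well enough.

Finish the ordinary analysis. For every well, compute median log2(RFP/GFP) in live, RFP-positive singlets, then subtract the vehicle value from the same plate. Plot this change against log concentration, with the three plates as replicates. Increasingly negative values indicate that more transcripts are escaping cleavage at the first site.

Make sure that the trend is present at doses where the cells remain healthy and both channels are within range. If so, approve the lot and record that it inhibits proximal cleavage of the reporter in HeLa. You do not need stable cells for that conclusion.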